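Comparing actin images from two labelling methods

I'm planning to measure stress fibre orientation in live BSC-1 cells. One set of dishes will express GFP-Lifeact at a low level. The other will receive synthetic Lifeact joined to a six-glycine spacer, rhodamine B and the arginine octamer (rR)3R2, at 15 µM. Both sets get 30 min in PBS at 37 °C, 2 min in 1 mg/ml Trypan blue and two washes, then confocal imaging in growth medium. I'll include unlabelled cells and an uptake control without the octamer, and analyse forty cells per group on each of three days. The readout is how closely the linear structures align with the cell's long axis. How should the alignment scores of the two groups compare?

Let's list what differs between the dishes. Both use the same actin-binding sequence and get the same PBS, Trypan blue and washes. What remains is mainly the cargo attached to Lifeact and how it enters the cell.

We might worry that the cationic octamer hinders binding or carries the dye elsewhere. The glycine spacer separates it from Lifeact, and weaker binding would mostly lower contrast without changing a fibre's angle. Some probe will probably mark endosomes or nucleoli, but those are spots and blobs. To move our score, the stray signal must form lines numerous enough to compete with stress fibres. Mitochondria could do that, but a large, highly charged peptide crosses their membranes far less readily than a small rhodamine does, and their curved tubules are recognisable. Neither listed control tests this, so we should look for such tubules in the images.

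We should also ask whether the labels alter the fibres differently. Lifeact can perturb actin at high levels, but expression is low, and only part of the external 15 µM should reach the cytosol. Reorienting established bundles within half an hour would take a substantial disturbance. Any retraction in PBS should be shared, and including calcium and magnesium will limit it.

We should therefore expect similar alignment scores, with both labels tracing the same kind of stress fibres and elongated cells showing the strongest alignment. The peptide images may have more puncta and fewer detectable faint fibres, but a substantial systematic shift in orientation is unlikely.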